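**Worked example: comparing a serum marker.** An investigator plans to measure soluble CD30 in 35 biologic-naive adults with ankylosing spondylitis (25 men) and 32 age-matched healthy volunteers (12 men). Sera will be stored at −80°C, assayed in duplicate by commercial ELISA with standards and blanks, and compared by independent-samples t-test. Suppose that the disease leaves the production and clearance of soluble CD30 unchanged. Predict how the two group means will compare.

Serum concentration reflects the balance of production and clearance, and the disease alters neither. The groups do differ in sex, with 71% men among patients and 38% among controls. Could that separate the means? Only about a third of any male–female difference would carry into the comparison, so even a hypothetical 15% sex difference would shift it by roughly 5%. If individuals vary by roughly 40%, the standard error of the group difference is about 10%, so that shift would be lost in sampling noise. Age is matched, and storage and assay are shared. The two means should therefore be similar, and the t-test will most likely show no significant difference.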